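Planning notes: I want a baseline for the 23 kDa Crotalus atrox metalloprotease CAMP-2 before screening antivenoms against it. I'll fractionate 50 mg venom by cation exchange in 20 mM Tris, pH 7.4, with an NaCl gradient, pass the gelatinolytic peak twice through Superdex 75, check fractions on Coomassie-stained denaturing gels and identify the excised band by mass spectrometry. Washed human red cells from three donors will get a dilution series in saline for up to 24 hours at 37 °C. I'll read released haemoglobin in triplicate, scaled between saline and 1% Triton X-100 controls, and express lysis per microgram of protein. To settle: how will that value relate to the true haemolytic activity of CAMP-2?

Lysis per microgram belongs to CAMP-2 only if nothing else in the preparation contributes appreciably. The obvious candidate is venom phospholipase A2. Its subunits are about 14 kDa, but dimers can run close to a 23 kDa protein on Superdex 75, so a second pass would not necessarily remove it. Mass spectrometry of an excised band also says nothing about the rest of the lane.

To matter, however, the phospholipase must both survive purification and lyse these cells. The major acidic C. atrox enzyme should pass through a cation exchanger at pH 7.4. A basic isoform could bind, but any substantial amount would appear as a separate band near 14 kDa on the denaturing gels. That leaves traces, roughly a few percent or less. Such traces can dominate an indirect haemolysis assay containing calcium and lecithin, where the enzyme generates lytic products. Here the cells are washed and held in saline, with no added calcium, lipid or albumin, and intact human red cells resist most viperid phospholipases under these conditions. Catalytically inactive basic homologues are also poor haemolysins. A large contaminant contribution is therefore unlikely.

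The long incubation is a smaller concern. Red cells without glucose become depleted and fragile over 24 hours at 37 °C. Time-matched saline controls account for spontaneous leakage, which would obscure the result only if it approached the treated signal. The late reading should simply be understood as applying to cells incubated this way.

Provided the lane shows a clean 23 kDa band, the value should be a fair estimate of CAMP-2's direct haemolytic activity under these conditions, without substantial inflation by phospholipase. That activity will probably be modest and slow, since metalloproteases do not attack the bilayer directly. For the antivenom baseline, use a fixed incubation time and a dose on the rising part of the curve, clearly above saline background.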